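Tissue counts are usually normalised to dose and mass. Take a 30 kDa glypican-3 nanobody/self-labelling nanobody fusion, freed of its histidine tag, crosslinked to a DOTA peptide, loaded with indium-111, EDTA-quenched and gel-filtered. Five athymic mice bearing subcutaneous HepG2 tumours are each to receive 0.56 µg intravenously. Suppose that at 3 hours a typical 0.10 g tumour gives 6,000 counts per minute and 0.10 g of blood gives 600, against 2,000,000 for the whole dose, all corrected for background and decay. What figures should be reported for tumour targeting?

Your counter follows indium, so the first question is whether the indium stays with the fusion. Unchelated metal could bind transferrin and inflate blood and tumour counts, but EDTA captures it, gel filtration removes it along with free peptide, and both the DOTA complex and the crosslink should hold for three hours. Much of a 30 kDa protein will then end up in kidneys or urine, which is real distribution and leaves the injected dose as the correct denominator.

Some tumour counts will come from trapped blood. However, even a generous blood content of roughly 10% would contribute only 60 of your 6,000 counts per minute. Unbound protein in the interstitium may add more, but is unlikely to explain a tenfold excess over blood in glypican-3-rich HepG2 tumours. A blocked or nonbinding control would quantify that share if you want to claim specificity.

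The tumour holds 6,000/2,000,000, or 0.30% of the injected dose, and the blood sample holds 0.030%. Dividing each by 0.10 g, you should report tumour uptake of 3.0% of injected dose per gram, blood at 0.30% per gram, and a tumour-to-blood ratio of 10 at three hours.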